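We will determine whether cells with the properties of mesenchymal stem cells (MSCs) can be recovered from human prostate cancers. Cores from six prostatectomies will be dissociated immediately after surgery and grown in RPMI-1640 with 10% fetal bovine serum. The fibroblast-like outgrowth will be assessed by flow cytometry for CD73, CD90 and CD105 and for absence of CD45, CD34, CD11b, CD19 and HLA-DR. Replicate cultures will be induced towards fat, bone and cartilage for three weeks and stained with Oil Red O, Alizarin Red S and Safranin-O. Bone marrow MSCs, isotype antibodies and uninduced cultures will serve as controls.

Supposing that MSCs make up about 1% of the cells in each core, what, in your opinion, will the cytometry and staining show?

At 1%, a core yielding even a hundred thousand viable cells would supply roughly a thousand MSCs, which should be enough to establish a culture. They adhere to plastic and proliferate in serum, whereas most blood cells wash away and primary prostate epithelium grows poorly in this medium.

One concern is that culture could produce the profile you are looking for, by selecting rare cells or inducing markers that they lacked in the patient. That would matter greatly if you were using the outgrowth to estimate abundance in the tumour. However, you are asking whether such cells can be recovered, and we are supposing that they are there already. Selection therefore works in your favour, although the final percentage will say little about the starting one.

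The other concern is that ordinary and cancer-associated fibroblasts also grow in these conditions and share CD73, CD90 and CD105. They could dilute the multipotent cells without changing the cytometry. To abolish the staining, though, they would have to displace the MSCs almost entirely, since a responsive minority can still produce visible lipid droplets and mineralised nodules. At early passage, weaker or patchier differentiation is more likely than none.

I expect the established cultures to be overwhelmingly positive for CD73, CD90 and CD105, probably around 90% or more, with very few cells expressing CD45, CD34, CD11b, CD19 or HLA-DR. Most should show Oil Red O-positive droplets, Alizarin Red-positive mineral and Safranin-O-positive matrix after induction, with little staining in uninduced controls. The strength will vary between patients, and some cultures may fall short of bone marrow MSCs or miss a lineage, fat being a plausible one. That would support recovery of cells with MSC properties, while their frequency in the tissue would need cytometry on the fresh digest.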